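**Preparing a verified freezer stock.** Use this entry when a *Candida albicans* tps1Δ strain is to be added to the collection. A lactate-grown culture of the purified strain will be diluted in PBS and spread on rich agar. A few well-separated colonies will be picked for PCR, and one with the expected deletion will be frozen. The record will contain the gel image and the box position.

1. **Dilute in PBS as usual.** This mutant loses viability there, which calls for a recovery check when colony counts measure survival. Here no conclusion depends on their number.
2. **Spread several dilutions promptly.** You need only a few isolated colonies. If too few grow, plate a less dilute sample.
3. **Run PCR with a wild-type control.** Losing other cells during dilution does not alter a surviving colony's genotype, whatever caused the loss.
4. **Freeze a confirmed clone.** No comparison of diluents is needed, so keep PBS for this job.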